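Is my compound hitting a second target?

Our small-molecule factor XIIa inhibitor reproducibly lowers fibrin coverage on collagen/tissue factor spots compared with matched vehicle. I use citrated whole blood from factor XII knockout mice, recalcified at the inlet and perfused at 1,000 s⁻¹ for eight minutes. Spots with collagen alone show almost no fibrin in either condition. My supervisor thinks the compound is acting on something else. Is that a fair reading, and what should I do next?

Your supervisor's reading is right.

In normal blood, this result would not establish an off-target effect. During short arterial perfusions, fibrin on immobilised tissue factor can remain partly dependent on XIIa, and a selective inhibitor may remove more there than on collagen, which barely clots. Reports on that are mixed, so anyone using normal blood should check their surface with corn trypsin inhibitor.

But your mice have no factor XII. With no XIIa to inhibit, a real reduction must come from another action. Follow it up in the usual way.

1. Confirm the genotype records and absence of plasma factor XII, as you would for any knockout experiment.
2. Split each blood sample or pool between vehicle and several compound concentrations. Match solvent, recalcification and time since collection, and vary the run order.
3. Image platelets and fibrin every two minutes. Put the fibrin threshold above the signal from platelet-bound fibrinogen, and check that the compound does not quench your label.
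4. Calculate vehicle minus treated coverage for each sample on collagen/tissue factor. Report the baseline and a confidence interval. Skip percentages for the nearly blank collagen spots.
5. Measure prothrombin time and thrombin time in knockout plasma with and without compound. A longer thrombin time suggests interference with thrombin or fibrin polymerisation. A longer prothrombin time with a normal thrombin time points further upstream, for example to VIIa or Xa.
6. Test purified thrombin, Xa, IXa, XIa and tissue factor/VIIa, preferably the mouse proteins, at concentrations spanning your flow dose. Normal clotting times do not exclude weak inhibition.
7. If platelet coverage also falls, test aggregation in washed platelets to look for a direct platelet effect.

You can report a factor XII-independent reduction in fibrin at the concentration tested. Naming the responsible target will take the follow-up assays.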